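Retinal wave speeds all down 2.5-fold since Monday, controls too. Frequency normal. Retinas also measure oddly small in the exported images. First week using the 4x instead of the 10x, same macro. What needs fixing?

Your macro is almost certainly still using the 10x pixel size. At 4x each pixel covers 2.5 times more retina, so distances and speeds read 2.5-fold low while frequency is unaffected.

1. Image a stage micrometer at 4x with your usual binning, and enter the measured µm per pixel in the macro.
2. Rerun everything since Monday. Multiplying speeds by 2.5 and areas by 6.25 gives a quick correction, but settings defined in pixels, such as smoothing and minimum wave size, also need rescaling.
3. Correct the exported scale bars, and check that control speeds and retina diameters are back in their old range.

The raw recordings are fine. Have the macro ask for the objective on each run so the next swap doesn't catch you.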